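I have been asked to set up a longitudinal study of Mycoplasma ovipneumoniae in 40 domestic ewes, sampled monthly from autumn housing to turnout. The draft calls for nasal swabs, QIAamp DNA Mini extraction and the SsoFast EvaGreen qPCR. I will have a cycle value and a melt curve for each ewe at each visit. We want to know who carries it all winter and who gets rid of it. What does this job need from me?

Most people would run one undiluted well per swab and read a switch from positive to negative as recovery. I can't rely on that. Sheep extracts from these columns can inhibit an EvaGreen assay for this organism, and undiluted nasal DNA then misses most infections. Repeat visits would give me a calendar full of false recoveries. Background DNA might be the inhibitor, but so might something in mucus, blood, dust or the kit.

The biggest gains come from changing the swab and adding a well. I'll pass a long cotton swab through one nostril, about 5 cm beyond nasal depth, since the nasopharynx gives more positives and generally less inhibition. I'll run every extract undiluted and at 1:10 in PCR-grade water, with 2 µl in each 20 µl reaction. Amplification with the right melt peak in either well counts.

Even that can miss about a quarter of infections. Before I call a ewe recovered, her nasopharyngeal extract goes through conventional 16S or nested rpoB PCR. I'll sequence any product, as a related mycoplasma can give a false 16S positive.

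Could I drop the second well? At the first visit, I'll run about ten extracts, dirty negatives included, at both strengths with a no-template control. Extra wells of each negative, and clean buffer, will get about 100 target copies. Uninhibited positives should arrive about 3.3 cycles later on dilution. A much smaller shift, repeatable dilution-only positives, or a missing or clearly delayed spike would show inhibition, though not its source.

If dilution restores the spike, I'll keep both wells and quantify from the diluted one. If it doesn't, I'll dilute further, re-extract or change assay. I'll go to undiluted DNA alone only if the shifts are normal, spiked negatives match buffer and dilution rescues nothing. For now, I'm ordering long swabs and budgeting two wells per sample.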